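A hasty reader, seeing no particles by light scattering, would write off a vaccine antigen fused to an assembly peptide. Yet such a fusion can induce far more antibody than the antigen alone, possibly by assembling weakly in tissue. Immunisation has to decide.

Drug modellers similarly discard receptor models that hold a ligand differently from the crystal structure. One of those may be the best at recognising active compounds, perhaps because its pocket fits them better. Both screens demand an outward sign that some successes lack.

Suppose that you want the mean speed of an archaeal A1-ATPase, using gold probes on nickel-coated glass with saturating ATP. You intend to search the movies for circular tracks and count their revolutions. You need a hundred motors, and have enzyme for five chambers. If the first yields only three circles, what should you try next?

Match the parts before spending more enzyme.

| Case | Demanded sign | Possible loss | Direct test |
|---|---|---|---|
| Vaccine | Particles | Potent antigen | Immunisation |
| Model | Crystal pose | Useful pocket | Trial screen |
| Motor | Circle | Spinning blob | Directional motion |

The table suggests that the chamber may be more active than it looks. Experience with F1-ATPase adds something the analogy can't: circles can be a slow minority, understating Vmax by about a fifth while Km and the fit seem sound. For A1, this remains a suspicion.

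Reanalyse every probe using the two-sided power spectrum of x + iy. Select those whose forward power exceeds reverse by a margin rarely reached without ATP. Read speeds from the peak of the difference, as angle counting misses revolutions in noisy tracks. If circles were misleading you, this should uncover additional rotors, whose spectral speeds you can compare with those of the circles.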